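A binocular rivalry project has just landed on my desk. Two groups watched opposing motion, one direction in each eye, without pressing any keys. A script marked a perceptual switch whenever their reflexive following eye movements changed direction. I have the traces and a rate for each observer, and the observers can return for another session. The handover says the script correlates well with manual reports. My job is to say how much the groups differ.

The only support for this script is a correlation, which cannot tell me whether its scale is right. Even near 0.9, optokinetic counts can run high in slow switchers and low in fast ones, so the raw gap is probably too small.

My working model is M = hT + f, with measured rate M, true rate T, detected fraction h and false detections per minute f. Everyone gains similar false counts, but fast switchers lose more real ones. If h were 0.7, I would lose 30% of the gap. The evidence for this is narrow and the model is an interpretation, so I need my own coefficients.

1. I'll record eye movements during reported rivalry and during replay with physical reversals, in slow and fast switchers from both groups. Reference switches must join different exclusive percepts and sit midway through any mixed period.
2. I'll plot script rate against reference rate beside the identity line. The slope estimates h and the intercept f. Sloppy key presses also flatten slopes, so I'll check against replay.
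3. I'll match individual events within about 1.5 seconds, centered on the typical lag, allowing for chance matches.
4. I'll see whether misses cluster among closely spaced switches before touching the smoothing. Compression needs no selective loss of brief percepts.
5. I'll compare h, f, blinks and tracking loss between groups, since extra false detections in the faster group could exaggerate the gap. If errors differ, each group gets its own correction, T = (M − f)/h.
6. If errors are shared, the difference is (M2 − M1)/h and the ratio is (M2 − f)/(M1 − f). I'll bootstrap observers through calibration and comparison, and check that held-out corrected rates follow the identity line.

I'll report raw and corrected values, noting that the coefficients may shift under passive viewing.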